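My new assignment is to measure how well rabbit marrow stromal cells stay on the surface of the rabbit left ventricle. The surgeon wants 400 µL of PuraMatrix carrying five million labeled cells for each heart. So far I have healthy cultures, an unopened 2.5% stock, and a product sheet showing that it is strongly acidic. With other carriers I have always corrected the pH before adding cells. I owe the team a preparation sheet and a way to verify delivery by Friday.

My usual habit would work against me. Adding NaOH to this peptide produces compact aggregates, which are the likely reason that more cells die within minutes. Breaking them up by sonication only trades problems: the cells live, but the coat comes off a beating heart within an hour. Assembly probably has to finish on the tissue. The first line of my sheet will therefore say to add no base.

With cells in Hanks' balanced salt solution (HBSS), the mixture ends up at pH 4–5. Rat and human stromal cells can bear that for an hour, and body fluids presumably neutralize it afterward. Concentration leaves less room for error, with poor hold below 0.8% and cell damage at 1.2% and above. I will aim for 0.9%, the middle of the 0.8–1.0% window.

First I will sonicate the plain stock to make it less viscous. The amount needed is final volume times target concentration over stock concentration, or 400 × 0.9 ÷ 2.5 = 144 µL. Adding 56 µL of 36% sucrose makes 200 µL at about 10% sucrose without starting gelation. The five million cells go into a separate 200 µL of HBSS. Only when the surgeon can see the ventricle will I gently pipette them together. The salt sets the gel slowly, leaving twenty minutes or more to spread it dropwise.

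I cannot assume that rabbit cells share this tolerance. Ahead of surgery, I will test several concentrations and compare dead-cell staining with saline at 10 and 60 minutes. I will also reject any mixture whose 20 µL drop runs during five minutes on a vertical slide.

Passing that screen proves little, since even the sonicated aggregates can pass it. My deciding check will be labeled cells on the heart after an hour of beating in a closed chest. Donor DNA could help quantify them, but it would not tell me whether they are alive.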